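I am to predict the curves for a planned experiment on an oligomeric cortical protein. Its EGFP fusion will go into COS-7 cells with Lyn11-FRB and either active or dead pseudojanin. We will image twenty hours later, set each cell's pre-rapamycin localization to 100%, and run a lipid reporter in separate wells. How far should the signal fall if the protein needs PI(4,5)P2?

What does my 100% represent? It describes cells that I will already have altered, with nothing unaltered beside them. When preparation nudges a system the same way as treatment, the treatment has less room to show itself. I remember that splicing assays suffer from this: a control insert carrying an unnoticed suppressive motif makes true suppressors seem ineffective.

Here the preparation includes the anchor, so the fall could be misleadingly shallow. I'll define localization as 100 × membrane/(membrane + cytosol). If free EGFP scores 15 and my protein starts at 45, total release leaves a third. If it starts at 18, over 80% remains, which I might call lipid independence.

Lyn11-FRB really can depress that starting value, although the effect is unexplained and documented for only one protein. The dead-enzyme curve would look perfectly normal, and so would the rescaled baseline. I can't predict a depth until I have raw scores for protein alone, with anchor, and with the whole system, at matched expression, DNA and timing. I'll also prepare an anchor-free test for any shallow curve: roughly 14 hours of constitutively active 5-phosphatase IV, compared with inactive enzyme and protein alone.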